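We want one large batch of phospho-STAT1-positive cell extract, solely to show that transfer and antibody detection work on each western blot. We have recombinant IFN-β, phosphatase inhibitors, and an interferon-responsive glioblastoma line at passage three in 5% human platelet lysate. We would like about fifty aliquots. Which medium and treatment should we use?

Best answer: You would be adding a stimulus to a medium that may provide one already. That raises untreated values and makes the addition look weaker than it is. Platelet lysate can activate interferon signalling in glioblastoma cells, even at 2.5%, so someone measuring induction should move to fetal bovine serum and compare baselines.

The error needs a comparison with supposedly resting cells, however, and you are making none. Your medium may well contribute some phospho-STAT1, but the antibody detects it whatever prompted the phosphorylation.

Keep the cells in their present medium. Give them about 1,000 U/mL IFN-β for 30 minutes, rinse with cold PBS, and lyse on ice with protease and phosphatase inhibitors. Freeze single-use aliquots at −80°C and load one on each gel.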